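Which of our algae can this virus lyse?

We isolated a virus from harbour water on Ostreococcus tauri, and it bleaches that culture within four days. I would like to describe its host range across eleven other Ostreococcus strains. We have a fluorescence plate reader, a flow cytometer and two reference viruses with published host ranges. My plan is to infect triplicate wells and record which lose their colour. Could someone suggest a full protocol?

Best answer: Run every strain in soft agarose as well as in wells. Strains that look untouched in liquid can clear on plates, and occasionally the reverse happens. On less susceptible hosts, wells could miss something like half of the plate positives. Triplicates cannot reveal this, and your isolation host will probably lyse in both.

1. Split each exponentially growing starter between the two formats. Use one lysate and the same light and temperature throughout.

2. Embed cells in medium containing 0.15% agarose and spot 3 µl of lysate in duplicate. At seven days, grade clearing as strong, small or turbid, or absent.

3. Start wells at about 10^6 cells and 10^7 virus particles per ml, alongside uninfected controls. Read chlorophyll fluorescence for about fifteen days and plot infected divided by control. Examine the entire curve, since lysis may be slow or hidden by later regrowth.

4. Count particles in all cultures and calculate ln(final concentration / initial concentration). Virus can accumulate without visible lysis. Confirm any rise by titrating on your isolation host against a cell-free control.

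5. Repeat conflicting pairs with serially diluted lysate. A concentrated drop might clear cells without replicating, whereas discrete plaques at high dilution indicate propagation.

6. Give plate lysis, liquid lysis and virus production their own columns. Call reproducible conflicts "assay-dependent" and double negatives "no detected lysis".

Put both reference viruses through the same procedure. Their published patterns may no longer hold, whether through evolution of virus or host, or through differences in handling.

The evidence comes from one algal system, so don't use that rough half to adjust your counts. The cause is also unsettled: growth conditions, dose and the ease of seeing a local clearing could all contribute. If a strain won't grow in agarose, try several doses in liquid and limit your claim to liquid.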